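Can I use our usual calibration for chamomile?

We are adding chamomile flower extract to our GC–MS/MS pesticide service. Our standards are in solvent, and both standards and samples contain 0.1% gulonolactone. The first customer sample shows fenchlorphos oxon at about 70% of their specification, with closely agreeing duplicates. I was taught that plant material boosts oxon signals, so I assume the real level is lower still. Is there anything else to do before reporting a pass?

Yes, because that sample could be at about 140% of specification. Fenchlorphos oxon and paraoxon-methyl can give only half the expected signal in herbal extracts, even when standards and samples contain the same protectant. Duplicates share that bias. The combination of gulonolactone and matrix may itself be responsible, though this is unproven and may not apply to chamomile.

To find out, prepare solvent standards (A), extract spiked after cleanup (B) and sample spiked before extraction (C) at equivalent levels around the specification. Run triplicates with and without gulonolactone, and subtract the unspiked signal. A low B/A means the calibration or protectant needs changing, while a low C/B means the preparation does. You need C/A of 70–120% and an RSD no greater than 20%.

If the oxon fails, try a separate injection without protectant, matrix-matched standards or standard addition, then confirm with a fresh spike at the limit. Check every analyte before dropping gulonolactone altogether, since deltamethrin and others can benefit from it. Keep the lot on hold meanwhile, because a doubled reading is only an estimate.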